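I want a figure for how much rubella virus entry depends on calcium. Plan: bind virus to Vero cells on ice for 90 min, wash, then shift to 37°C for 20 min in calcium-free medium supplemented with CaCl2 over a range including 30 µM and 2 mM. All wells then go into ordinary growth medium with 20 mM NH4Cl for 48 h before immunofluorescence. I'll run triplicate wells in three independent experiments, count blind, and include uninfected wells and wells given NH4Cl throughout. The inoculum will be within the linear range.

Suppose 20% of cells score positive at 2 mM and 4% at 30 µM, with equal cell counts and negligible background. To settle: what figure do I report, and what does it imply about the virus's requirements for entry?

Let's start with what differs between wells. Binding happens before we vary calcium, and everything afterwards happens in the same medium, with NH4Cl blocking further entry and spread. So we are comparing productive entry during those 20 minutes. The ratio is 4/20, or 0.2. Correcting for multiply infected cells gives 0.041/0.223, or 0.18, which changes little.

Could low calcium be stopping endosomes from acidifying? Endosomal ion movements are coupled, so it's a fair thought. But the proton pump runs on ATP and doesn't need external calcium, and a brief exposure to 30 µM without a chelator should largely spare cellular stores. To explain our result, it would have to keep about four-fifths of otherwise successful virions from reaching their fusion pH. A modest shift is more plausible than that. We also have a direct explanation, since rubella E1 has a calcium-binding site between its fusion loops. Semliki Forest virus run in parallel would check the cellular contribution.

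Could we simply be losing cells in low calcium? The equal counts argue against that.

So we report about 80% less productive entry at 30 µM than at 2 mM calcium, a fivefold reduction in a 20-minute window. This implies that rubella needs calcium for efficient entry after attachment, most likely at E1-mediated fusion, although this assay doesn't isolate that step. The remaining 20% isn't evidence of a calcium-independent route, because 30 µM is not zero.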